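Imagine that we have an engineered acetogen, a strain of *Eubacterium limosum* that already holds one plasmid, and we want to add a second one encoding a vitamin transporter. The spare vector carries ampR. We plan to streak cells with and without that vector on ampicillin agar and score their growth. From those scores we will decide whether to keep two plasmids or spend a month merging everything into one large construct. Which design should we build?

Add carbenicillin plates, with doses 5 µg/ml apart from 5 to 35, and put both strains on each. In *E. limosum*, ampR can fail on ampicillin agar yet select on carbenicillin at about 15–25 µg/ml, so our original plates could cost us a needless month of cloning. Threefold steps can jump that range, and our strain or medium may shift it. I would abandon ampR if close titration of both drugs found no dose where only vector-bearing cells formed colonies. Until then, keep the two-plasmid design.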